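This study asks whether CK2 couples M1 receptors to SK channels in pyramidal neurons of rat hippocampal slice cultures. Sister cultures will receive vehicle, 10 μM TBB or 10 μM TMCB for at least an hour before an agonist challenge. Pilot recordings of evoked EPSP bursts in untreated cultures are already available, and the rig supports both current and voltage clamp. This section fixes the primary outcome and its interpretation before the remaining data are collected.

The conventional outcome is EPSP decay normalized to the pre-agonist baseline, but it can show a false block. CK2 inhibitors can slow decay themselves, even without functioning SK channels. Normalization erases that shift, so a cell with little room for further slowing appears unresponsive while its SK current is still being inhibited.

Our primary outcome will therefore be apamin-sensitive tail current. In perforated patch, with 1 μM TTX and 10 μM XE-991, we will measure tails following 100 ms steps from −50 to +10 mV. Successive readings at baseline, in agonist and in 100 nM apamin will yield F = (I_agonist − I_apamin)/(I_baseline − I_apamin).

Differences from vehicle will be reported with confidence intervals. We will infer CK2 dependence if both inhibitors shift F toward 1. A null result will not exclude partial or spine-specific regulation.

Because evidence across laboratories is inconsistent, we will also compare raw baseline decay and run 20–30 minute inhibitor wash-ins with and without apamin. Slowing in apamin will render any EPSP block inconclusive.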